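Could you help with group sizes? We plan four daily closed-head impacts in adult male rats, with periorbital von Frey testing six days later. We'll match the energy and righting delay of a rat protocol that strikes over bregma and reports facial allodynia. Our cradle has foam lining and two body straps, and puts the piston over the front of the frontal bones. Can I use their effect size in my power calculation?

Before doing the arithmetic, notice that you're borrowing an effect size while delivering the stimulus somewhere else. A broad response can survive such a move even when a response in one particular pathway disappears.

Righting is your broad response, and facial sensitivity the particular one. If rats behave like mice, the borrowed effect will be much too large, and you could mistake an underpowered study for evidence that injury leaves the face unaffected.

In mice, on limited evidence, repeated impacts over bregma produce periorbital allodynia, while identical ones about 5 mm forward leave thresholds near sham. Both delay righting similarly, so matching that delay proves little. For rats this is only a suspicion, and the distance may not transfer.

Run a pilot with sham, bregma and your frontal position, keeping energy equal between the impact groups. Fix the head by external landmarks and ink the piston to verify contact. Estimate the threshold difference between sites directly, with a confidence interval, then calculate group sizes for the site you adopt.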